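A truncated HECT ligase can make polyubiquitin in vitro with an E2 variant that lacks a catalytic cysteine, while the no-E2 lane stays clean. Dropout controls can therefore make a noncatalytic protein look active.

The evidence is thin and concerns GST-tagged, truncated human HUWE1 with Leishmania E1 and the variant UEV1. Truncation or contact with the variant might let the ligase take ubiquitin directly from E1, or a trace of active E2 might contaminate a preparation. Full-length or other HECT ligases shouldn't be assumed to behave alike. In any system, however, omitting an E2 removes its chemistry, binding surface and contaminants together.

Run these controls by default when claiming transfer by a new E2, especially with a HECT or RBR ligase.

1. Check charging without ligase or partner proteins, since a partner can deplete the thioester band. Incubate 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP for up to ten minutes at room temperature. A shifted E2 band that disappears on reduction establishes charging, but not onward transfer. If none appears, try another E1.

2. Run a folded, separately purified catalytic cysteine-to-alanine mutant beside the wild type at equal concentration, keeping the no-E2 lane. This costs one extra purification.

3. Cross-check with a compatible RING ligase, using 100 nM E1, 2.5 µM E2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP for one hour at 30 °C. BIRC2 and RNF8 can distinguish an active E2 from a variant where the HECT ligase fails. A missing smear does not prove inactivity, because the E2 may need a partner, a primed substrate or another ligase.

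For Ubc13/UBE2N-type E2s, run ligase assays both with and without the variant partner. Human Ubc13 alone becomes charged, but transfers nothing to a ubiquitin-primed substrate with RNF4 and only monoubiquitinates Arkadia. Its partner enables K63-linked chains with both. In a single contrasting result, Leishmania UBC2 loses its smear with human BIRC2 or RNF8 and makes more di-ubiquitin when UEV1 is added. That loss is unexplained and shouldn't be assumed for other combinations. Look for monoubiquitination and free chains, including di-ubiquitin, before declaring inactivity.

Dropouts suffice for claiming only that a reaction requires the E2 preparation, or for routine runs of a pair already shown to need the E2's cysteine under those conditions.

If the wild type charges and gives product while the mutant gives none, infer transfer. If the mutant also gives a smear, withhold that claim and first try fresh preparations or full-length ligase, or follow discharge of purified, charged E2 without E1.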